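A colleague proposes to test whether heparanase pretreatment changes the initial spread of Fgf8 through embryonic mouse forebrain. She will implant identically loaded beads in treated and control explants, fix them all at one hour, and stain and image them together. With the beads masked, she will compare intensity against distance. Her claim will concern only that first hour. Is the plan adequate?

Yes. The concern with heparanase in this tissue arises later: by four hours, Fgf8 bead signal has roughly halved while control beads are unchanged, so a faint gradient then reflects an unequal source as well as any tissue effect. She is fixing at one hour, when treated and control beads still match, and claims nothing beyond it. A difference between her profiles can therefore be assigned to the tissue at that time, with no need for a longer series. She should run the experiment as written.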